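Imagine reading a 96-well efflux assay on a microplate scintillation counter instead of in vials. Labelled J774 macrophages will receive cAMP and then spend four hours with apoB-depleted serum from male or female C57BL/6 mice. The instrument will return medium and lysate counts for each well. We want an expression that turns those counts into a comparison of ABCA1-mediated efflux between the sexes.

The counter records released label regardless of its route out of the cell. Define efflux as 100 × medium / (medium + lysate), minus the matching serum-free blank. Treated cells give T = B + D, where B is efflux without cAMP and D is what cAMP adds. For this serum, D is two percentage points or less, at most about T/5. Hence T mainly reflects B, and equal values of T need not imply equal values of D. Solving for D requires measuring B, so run each serum on untreated cells too. Report T, B and D = T − B, and compare the sexes on D as the ABCA1 proxy.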